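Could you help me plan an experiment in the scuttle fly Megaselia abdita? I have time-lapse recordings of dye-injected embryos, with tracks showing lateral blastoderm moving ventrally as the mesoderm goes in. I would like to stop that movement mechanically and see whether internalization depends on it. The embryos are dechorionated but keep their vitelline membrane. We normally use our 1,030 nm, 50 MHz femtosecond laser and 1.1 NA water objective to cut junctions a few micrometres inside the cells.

You can try cauterizing the blastoderm onto the vitelline membrane, but your usual cutting plane is probably too deep. In Drosophila, lasting attachment requires focusing at the tissue–membrane interface. Going 2–5 μm into the tissue produces a restraint that later gives way. Internalization after such a release could make lateral movement seem dispensable.

1. Find where the lateral cells contact the membrane, and aim there.
2. Begin with the Drosophila settings of roughly 200 mW at a filled back aperture and 40 ms per spot.
3. Trace a head-to-tail line on each flank, following the interface in depth.
4. Calibrate with recordings that span all of internalization. Stillness proves nothing until the same region is moving in untreated embryos.
5. Examine left and right kymographs in every embryo. Renewed ventral drift ends the period you can call restrained. If it appears, revisit focal depth first.

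Even in Drosophila, this rule rests on hands-on experience rather than measured holding times. Your calibration must establish whether the depth and dose carry over to Megaselia.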